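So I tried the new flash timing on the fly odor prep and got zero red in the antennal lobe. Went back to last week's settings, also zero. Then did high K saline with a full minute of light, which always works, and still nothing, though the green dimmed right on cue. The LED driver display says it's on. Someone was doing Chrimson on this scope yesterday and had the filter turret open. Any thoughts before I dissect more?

My bet is that violet light isn't reaching the fly because a cube was moved or swapped for the Chrimson work. Calcium binding dims CaMPARI's green without any conversion, so your sensor and prep look healthy, and the driver display tells you nothing about what leaves the objective. Hold off on dissecting.

Put white printer paper under the objective and run your usual protocol, wearing violet-blocking glasses. You should see a bright blue fluorescent spot. If it's absent, dim or red, check the turret position and the cube itself, then look for a leftover longpass or neutral density filter, a closed shutter or a moved light guide. If there's no light at the LED itself, check that the driver is connected to the 405 head, with the right current limit, trigger mode and TTL cable. Light in continuous mode but none during your protocol points to triggering.

If the spot looks fine, measure it with a power meter set to 405 nm, since paper glows at intensities far too low for good conversion. Divide by the illuminated area and compare with any earlier reading. Without one, a few hundred mW/cm² should convert plainly in a minute of high K.

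If the power is normal, suspect red detection, which the same turret change could have disrupted. Image any tdTomato or mCherry fly with your usual settings. If that's dark too, check the red excitation, dichroic, emission filter and detector. In that case today's preps may have converted, so keep any you still have cold and dark in saline and reimage them.

If you can't find the fault, ask yesterday's user what they moved. You can also expose a high K prep for a minute or two through another scope's DAPI cube and image it on both scopes.

Once it's fixed, run one high K control, then retry the new timing, which hasn't had a fair test. Tape the correct turret position and power reading to the scope.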